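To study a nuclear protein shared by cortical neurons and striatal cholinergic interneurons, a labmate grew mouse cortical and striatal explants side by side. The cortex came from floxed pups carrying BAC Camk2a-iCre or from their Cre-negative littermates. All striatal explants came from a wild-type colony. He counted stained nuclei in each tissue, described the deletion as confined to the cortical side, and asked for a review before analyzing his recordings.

His description is sound. In an intact floxed mouse, this transgene would also recombine in about eight of every ten striatal cholinergic interneurons, so both tissues could lose the protein. Here the striatal tissue is wild type and contains neither Cre nor a floxed allele, leaving nothing to excise. He can keep his counts and compare recordings by cortical genotype as planned. With culture conditions matched, differences between the groups can be traced to the cortical explant, and no interneuron reporter test is needed.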